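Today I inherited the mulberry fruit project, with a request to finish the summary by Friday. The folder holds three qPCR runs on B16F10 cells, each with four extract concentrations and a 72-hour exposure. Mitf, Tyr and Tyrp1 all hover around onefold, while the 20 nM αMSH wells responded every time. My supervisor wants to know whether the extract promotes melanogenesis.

I can't answer yet. These wells had no keratinocytes, so an extract that boosts their signals could look flat. The control wouldn't warn me, since it is a signal itself.

I'll find the highest αMSH dose that does nothing alone, starting around 0.2 nM, then repeat the extract series with and without it. The comparison I need is extract plus low αMSH against low αMSH alone. A rise only there would mean potentiation. Keratinocyte co-culture is my fallback. Precedent is slim, but I won't write "inactive" before checking.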